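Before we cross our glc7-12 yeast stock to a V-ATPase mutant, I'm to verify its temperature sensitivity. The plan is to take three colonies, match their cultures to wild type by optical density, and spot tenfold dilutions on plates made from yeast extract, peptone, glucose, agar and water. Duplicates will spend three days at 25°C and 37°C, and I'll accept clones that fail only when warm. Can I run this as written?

Unequal loading could mimic a growth defect, but the cultures are matched by density.

I am relying on a conditional phenotype in a project that often uses special media, and such phenotypes can change with the recipe. The pH 5 buffered YEPD usual for V-ATPase work lets glc7-12 grow at 37°C, for unknown reasons, leaving the strong defect to the double mutant. On that medium I might throw away a good stock.

That requires the buffered medium, though, and my ingredient list has no buffer. This is ordinary YEPD, where the allele shows its usual sensitivity.

I'll run it unchanged. Wild type should grow at both temperatures, and I'll keep for the cross the clones that grow at 25°C and fail at 37°C.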